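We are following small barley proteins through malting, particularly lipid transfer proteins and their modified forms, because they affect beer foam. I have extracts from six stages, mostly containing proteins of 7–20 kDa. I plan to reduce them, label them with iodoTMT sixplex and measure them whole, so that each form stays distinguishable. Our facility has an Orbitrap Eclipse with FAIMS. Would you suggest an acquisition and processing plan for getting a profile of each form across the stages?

Your most important choice is to obtain sequence and abundance from separate spectra. A whole protein breaks into informative fragments at energies well below those that free its reporters efficiently. With ordinary 30/40/50% stepped HCD, you could identify a form confidently and still have no profile for it. That may happen to three quarters of the labeled forms, while the remainder look perfectly good.

First, program two MS2 events on every precursor, using normalized energies of 25% for CID and 80% for HCD. CID supplies the identity and HCD supplies the six intensities. You will sacrifice nearly a third of your identifications, but around 60% of the cysteine-containing ones should have full profiles.

Second, set isolation to 2 m/z, which balances signal against interference. Cycle through several FAIMS compensation voltages to gain substantial depth and lessen ratio compression, including more negative values for your smallest proteins.

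Third, use FLASHDeconv to gather reporter intensities from every scan with the same deconvolved precursor mass, within 10 ppm and 30 seconds. Unidentified scans count too. Retain a form only if it contains cysteine and has a reporter for every stage. If cysteine-free forms show reporters, suspect co-isolation.

Fourth, make a trial injection, because these settings derive largely from bacterial work on one Tribrid and may need tuning for barley. Your expected number of profiles is identifications × cysteine-containing fraction × reporter completeness. Measure both fractions yourself. Lipid transfer proteins are rich in cysteine, so your extracts may exceed the bacterial cysteine share of roughly 40%.

Fifth, assess compression by labeling barley extract at known ratios and adding another proteome labeled equally in all channels.

Finally, if important forms remain missing, fractionate the pooled material on a gel. Doubling your coverage can take seven or eight times as much measurement time.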